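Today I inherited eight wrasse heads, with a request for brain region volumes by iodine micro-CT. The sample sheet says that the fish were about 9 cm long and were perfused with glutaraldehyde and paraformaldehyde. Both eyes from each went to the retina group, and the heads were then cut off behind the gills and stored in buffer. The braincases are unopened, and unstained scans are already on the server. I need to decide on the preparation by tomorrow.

A rushed set of volumes would have wrong boundaries if I scanned before the stain reached the deeper regions. Could streaks spoil them too? That worry applies when lenses remain in a head, load up with iodine and harden the beam, darkening the brain nearby. But these eyes went to the retina group, and the lenses went with them. I have nothing to dissect and can stain the heads as they are.

I'll leave the skulls closed and stir each head at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), with a new bath each day. Four days is my starting estimate.

I'll rescan the first head at each change, holding the settings constant, calibrating against air and water, and registering to its existing scan. Once the slowest region shows crisp borders, good contrast and an interquartile range past its maximum, I'll adopt that duration for the rest. I'll also report the percentage of width each region loses, since the stain shrinks tissue.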